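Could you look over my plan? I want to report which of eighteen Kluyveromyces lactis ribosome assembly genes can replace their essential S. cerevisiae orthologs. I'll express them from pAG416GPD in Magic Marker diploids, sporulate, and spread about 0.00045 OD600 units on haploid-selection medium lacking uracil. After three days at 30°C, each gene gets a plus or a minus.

Add tetrad dissection before assigning minuses. Under those conditions, something like a third of working constructs can go undetected, native genes included, so your K. lactis genes deserve a check. Findings aren't uniform across labs.

Choose several minuses and replate them beside empty-vector and native-gene controls, also raising the cell number and extending the incubation. At the same time, move the same plasmids into ordinary heterozygous deletion strains. Sporulate for five days in 2% potassium acetate, dissect on rich medium, and allow a week's growth.

Expect no more than two live spores per tetrad with empty vector. Award a plus for spores that grow on G418 but not on 5-FOA, as they have the deletion and depend on your plasmid. Three-spore tetrads qualify, and colonies consistently smaller than the native control mean partial rescue. Award a minus only if the controls behave and many wild-type spores are Ura+ while no deletion spore is rescued.

Should plating agree with dissection and detect the native genes, keep that condition and dissect only key minuses. Otherwise, dissect them all.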